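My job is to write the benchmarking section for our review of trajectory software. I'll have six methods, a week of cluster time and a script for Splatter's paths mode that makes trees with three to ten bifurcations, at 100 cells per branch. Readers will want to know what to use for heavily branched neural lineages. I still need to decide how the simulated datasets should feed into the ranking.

What makes these datasets ground truth? Only that a program was told to follow a diagram. Labels are copied from the diagram regardless of where the points fall, so any mismatch gets charged to whoever analyses them. If mismatches grow with the diagram, they will pass for the effect of complexity.

My diagram is the lineage tree, and Splatter's successive expression changes can leave an endpoint beside a much earlier segment. Pooling everything could favour methods that tolerate this overlap, and I would be advertising them as the best at branching.

So I must assume that the bigger trees may contain short-circuits, which penalize some methods heavily and others little. Before any scoring, I'll colour embeddings by true branch and tally the fraction of nearest-neighbour edges between branches that don't meet at a branchpoint. That tally is unvalidated, but comparing normalized expression space with each embedding should show where the overlap arises. I'll also try more than two or three dimensions, to avoid creating it myself.

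The ranking will use levels where short-circuits are rare, with the cutoff taken from my own plots and the remainder shown separately. I'll reserve half the cluster time for PROSSTT trees, screened the same way, and recommend only advantages that survive both simulators.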